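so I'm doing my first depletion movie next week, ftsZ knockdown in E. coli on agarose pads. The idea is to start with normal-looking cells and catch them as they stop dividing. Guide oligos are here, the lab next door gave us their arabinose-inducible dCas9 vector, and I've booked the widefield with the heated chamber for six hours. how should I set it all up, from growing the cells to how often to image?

Grow the cells uninduced and put the arabinose in the pad, so you catch the last normal divisions. Clone and sequence the guide now, checking whether the vector has a guide cassette or needs a second plasmid. Keep 0.2% glucose in plates and overnights, since the uninduced promoter can leak enough dCas9 to start the knockdown early.

On the day, dilute 1:200 into LB with antibiotics and glucose, grow at 37°C to OD 0.2, and wash twice, since glucose blocks induction. Spot 1 µL at OD 0.02 to 0.05 onto a 1.5% agarose LB pad with 0.2% arabinose. Let it dry briefly, add the coverslip and seal with VALAP. Sparse cells matter because filaments need room. Include separate uninduced and non-targeting control pads.

Preheat the chamber for at least an hour to limit focus drift. Take phase contrast images at 60x or 100x every two to three minutes, with autofocus, at five to ten positions per pad. Expect division to stop within roughly one to two hours, and film for four.

Do a trial induction in liquid this week to check the timing. If filaments appear late, induce 30 minutes before mounting. If cells are long before induction, use a weaker, mismatched guide or a vector with a tighter promoter. If they overgrow the field, M9 glycerol with casamino acids slows things down and also gives less background for fluorescence.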